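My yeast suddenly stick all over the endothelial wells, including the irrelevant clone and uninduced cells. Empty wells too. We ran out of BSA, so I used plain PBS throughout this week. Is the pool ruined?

Your pool is very probably fine. Sticking to empty wells, even by uninduced yeast, points to the missing BSA, since yeast adhere readily to unblocked plastic.

1. Put protein back in the binding and wash buffers. Use 0.1 to 1% BSA, or 1 to 2% FBS from your tissue culture supply until it arrives. Include calcium and magnesium so the endothelium stays attached and doesn't expose more plastic.

2. Block wells for 30 to 60 minutes, and resuspend the yeast thoroughly in the same buffer.

3. Compare the irrelevant clone in plain and supplemented PBS, on both empty and endothelial wells. You should see the background fall under the microscope that afternoon.

4. Repeat this week's rounds from the last stock saved before the change, growing at least ten times its diversity. Those rounds probably enriched little and may have lost rare binders, so disregard their recovery figures. If you have no earlier stock, carry the current pool forward generously and allow an extra round.

If the controls still stick with protein present, check the cultures for clumping or contamination and restart them from frozen stocks.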